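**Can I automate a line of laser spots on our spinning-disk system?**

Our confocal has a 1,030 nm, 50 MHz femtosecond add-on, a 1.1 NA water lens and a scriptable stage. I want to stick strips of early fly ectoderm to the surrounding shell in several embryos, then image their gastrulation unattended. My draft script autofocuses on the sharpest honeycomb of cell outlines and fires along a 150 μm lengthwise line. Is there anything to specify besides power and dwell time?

**Best answer:** Yes, give every spot its own z coordinate. The sharpest honeycomb usually lies inside the cell layer. Firing even 2–5 μm under the surface produces an attachment that withstands the first pull and later comes loose. To keep it throughout mesoderm invagination, you must hit the boundary between the cells and the vitelline membrane, where the two presumably fuse.

Have the script take a stack, locate that boundary along the line, and follow its curve while firing. A single plane will miss it in places. Fill the back aperture, deliver about 200 mW there, and expose each spot for 40 ms. Your line should take around 12–20 seconds.

Don't let the script approve embryos from the opening frames, when even untreated ectoderm is nearly motionless. Have it export a kymograph across each line covering the entire invagination. Flag any resumption of ventral travel, and count the strip as fixed only before then.

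The depth guidance is empirical and comes without failure rates, so review every embryo. If lines slip, fix the z targeting first.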